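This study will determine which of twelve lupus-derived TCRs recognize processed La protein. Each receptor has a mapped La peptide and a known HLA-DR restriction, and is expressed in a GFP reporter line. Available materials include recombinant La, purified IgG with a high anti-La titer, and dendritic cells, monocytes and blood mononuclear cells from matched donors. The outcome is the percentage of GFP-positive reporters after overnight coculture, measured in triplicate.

No receptor will be rejected on fold change alone. The presenters express La, so their own supply could activate a genuine responder and push its ratio toward one.

Unloaded cells and cells loaded with La immune complexes will each receive HLA-DR blockade or isotype at 10 µg/mL. For every receptor and presenter type, we will calculate two quantities:

- The loading effect is loaded minus unloaded.
- The blockable baseline is unloaded with isotype minus unloaded with blockade.

Replicate variation and an irrelevant TCR will set both thresholds. A loading effect removed by blockade will count as recognition of added La. A receptor with a high blockable baseline on dendritic cells will be retained, and its loading effect will be judged on the same donor's monocytes or mononuclear cells. Signal without presenters will be treated as probable tonic activity.

Because the frequency of such baselines is unknown, every receptor will be checked. We will attribute one to endogenous La only after La knockdown in the presenters and testing of further donors sharing only the restricting allele.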